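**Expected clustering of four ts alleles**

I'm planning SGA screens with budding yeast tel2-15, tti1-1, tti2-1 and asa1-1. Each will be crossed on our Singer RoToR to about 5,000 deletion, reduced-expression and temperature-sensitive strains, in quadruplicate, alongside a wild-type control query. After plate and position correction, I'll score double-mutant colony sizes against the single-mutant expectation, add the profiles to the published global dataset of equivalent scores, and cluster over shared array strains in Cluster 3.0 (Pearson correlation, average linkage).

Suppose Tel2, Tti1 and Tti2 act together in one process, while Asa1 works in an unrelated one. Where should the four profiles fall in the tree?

Pearson clustering responds to which array strains score unusually with each query, so a generally sick allele will not join the others simply by making smaller colonies. The question is whether anything besides function gives your four screens a common pattern.

They do share a robot, media, temperature and array copy, and plate correction will not remove strain-specific responses to those. However, your wild-type query experiences the same conditions. Using it for the array single-mutant expectation cancels most of that signature, leaving mainly noise from the shared control. To pull in asa1-1, the residue would have to exceed its similarity to its real partners. As rough figures, a residue making up a tenth of the variance gives a correlation near 0.1, against perhaps 0.3–0.6 for close functional partners. That is unlikely to dominate informative profiles.

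The exception would be an allele barely impaired at your screening temperature. Its profile would be mostly noise and its placement unreliable, but you would recognise that from its lack of strong interactions.

Under your supposition, tel2-15, tti1-1 and tti2-1 should form a tight cluster, near published queries in their process, while asa1-1 should fall on a separate branch with its own functional partners, or attach loosely if none are represented. Read the correlations as well as the branch order. If asa1-1 instead matched the trio strongly, through shared specific interactions, that would count against its working in an unrelated process.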